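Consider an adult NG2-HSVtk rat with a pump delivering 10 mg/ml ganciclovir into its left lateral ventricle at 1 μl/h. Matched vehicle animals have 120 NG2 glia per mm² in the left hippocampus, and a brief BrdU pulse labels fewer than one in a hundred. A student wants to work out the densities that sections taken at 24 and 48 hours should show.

Let the division rate rise as cells are lost. Ganciclovir mainly kills dividing cells, so density follows dN/dt = −kN, where the net loss rate k depends on how often cells enter division. Integrating gives N = N₀ × exp(−K), with K the rate accumulated over time.

Holding k at its resting value keeps K small and predicts that most cells survive. Yet NG2 glia divide when neighbors disappear. Under continuous drug, those replacements probably die too, recruiting still more cells and driving k upward.

The dose here is 10 × 1 × 24 = 240 μg daily. At that level, expect roughly 85% loss in one day and over 99% in two, corresponding to K near 2 and 5. These sizes are empirical, and should not be averaged with the resting prediction.

Thus N is about 120 × 0.15 = 18 per mm² at 24 hours, with considerable variation, and about one or fewer at 48.

This applies near the ventricle, and findings differ among laboratories. Check it by counting NG2/Olig2 double-positive cells in each hemisphere separately, with BrdU during infusion to test recruitment.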